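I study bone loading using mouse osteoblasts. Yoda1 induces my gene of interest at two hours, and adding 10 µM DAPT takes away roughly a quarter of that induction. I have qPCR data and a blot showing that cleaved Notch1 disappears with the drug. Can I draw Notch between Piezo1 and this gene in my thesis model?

First measure the Yoda1 calcium response with DAPT present, at your exact doses and timing. In endothelial cells, that dose can reduce entry by about 30%, potentially enough to explain your result even with cleavage fully blocked. The evidence is thin and may not carry over to osteoblasts.

Load 2 µM fura-2-AM for an hour, wash for 30 minutes and record 60 seconds before adding Yoda1. Integrate the baseline-subtracted 340/380 ratio over a fixed window including the sustained phase, and subtract the corresponding no-Yoda1 control. Your fractional loss is 1 − (area with DAPT / area with vehicle). Don't deduct this from the qPCR loss, as the relationship may be nonlinear.

Then repeat the calcium, blot and qPCR measurements with 5 µM GI254023X. This ADAM10 inhibitor can block Notch1 cleavage without detectably changing endothelial calcium entry. Do the same with NOTCH1 knockdown, since both proteases cut other proteins.

Draw the arrow if treatments that preserve calcium also lower induction. If they stop cleavage but only DAPT lowers your transcript, suspect a weakened stimulus.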